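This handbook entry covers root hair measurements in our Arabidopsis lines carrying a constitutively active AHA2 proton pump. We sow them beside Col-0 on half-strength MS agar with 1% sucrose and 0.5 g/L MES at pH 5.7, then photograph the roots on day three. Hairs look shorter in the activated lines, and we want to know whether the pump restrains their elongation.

Short hairs can arise because activated pumps acidify the agar, and low external pH shortens hairs. Our usual MES concentration cannot prevent this.

1. Pour additional plates with 10 mM MES (1.95 g/L anhydrous, pH 5.7 with KOH) to resist acidification.
2. Sow every genotype on both media, because buffer strength can reverse their ranking.
3. Photograph all seedlings at one age, so that development cannot explain differences.
4. Test the genotype-by-buffer interaction, using plates as replicates. A deficit that vanishes or reverses at 10 mM implicates the acidified agar.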